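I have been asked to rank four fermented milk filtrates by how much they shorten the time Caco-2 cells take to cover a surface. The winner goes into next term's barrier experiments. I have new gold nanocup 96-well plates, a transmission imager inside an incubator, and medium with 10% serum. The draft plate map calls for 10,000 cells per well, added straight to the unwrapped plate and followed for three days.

My ranking needs dependable coverage curves, and this sensor only sees material very near the gold. With serum alone, loosely attached cells could pass for slow growth. Positively charged polyethyleneimine (PEI) tends to give Caco-2 better attachment and signal than bare gold, poly-L-lysine or collagen IV, so I'll coat first. I'll also seed 20,000 cells, because 10,000 gives a sparse signal.

Every coated well, blanks included, gets 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, then two sterile water washes, since free PEI is toxic. I'll record baselines in warm medium containing each filtrate, replace that with 100 µL of matching cell suspension, and image every 15 minutes for 72 hours. Using the channel most responsive to sucrose, I'll subtract mean cell-free background and compare times to half coverage, checking final coverage with crystal violet.

Could PEI bind filtrate components or hide their effects? That is unknown, so each filtrate also gets uncoated wells. Labs report mixed results with this coating, so I'll pilot it against bare gold first.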